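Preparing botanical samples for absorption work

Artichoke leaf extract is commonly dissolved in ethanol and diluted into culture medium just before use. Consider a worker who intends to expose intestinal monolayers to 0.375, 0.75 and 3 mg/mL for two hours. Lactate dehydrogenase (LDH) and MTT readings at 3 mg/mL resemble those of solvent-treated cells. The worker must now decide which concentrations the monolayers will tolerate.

Customarily, a harmless top dose clears all lower ones, but a precipitating extract can appear benign while causing leakage four to eight times lower. Short-term MTT may remain normal throughout. Evidence for this is limited, so examine each extract directly. Halve repeatedly from 3 to about 0.05 mg/mL, holding ethanol constant, and measure LDH at two hours. Scale vehicle to 0% and full lysis to 100%, retaining only doses below the first above 10%. Centrifuge cell-free mixtures as well; proportionally greater absorbance loss at higher doses reveals precipitation.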